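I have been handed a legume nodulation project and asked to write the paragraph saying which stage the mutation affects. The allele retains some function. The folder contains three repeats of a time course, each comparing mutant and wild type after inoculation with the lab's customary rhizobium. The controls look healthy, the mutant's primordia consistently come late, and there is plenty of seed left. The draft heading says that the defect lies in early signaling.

What catches my eye is that every repeat used the same bacterium, with no record of how well it suits this host. An indifferent partner can push a weak allele's apparent failure earlier without upsetting wild-type timing. Three repeats would just reproduce that distortion.

I will first rank available strains by the dry shoot mass they support in wild type on low nitrogen. Then I will put the best strain and our customary one on both genotypes simultaneously, at matched density. I need infection scores near day 3, plus separate primordium, white nodule and pink nodule counts near days 4, 10 and 18. My deciding test is whether the gap between genotypes changes with the inoculum. I will also check fixation and nodule anatomy, where a hidden later defect could surface.

Whatever persists with both partners belongs to the allele under these conditions, and whatever changes is strain-dependent. The precedent is slim, so I cannot predict the outcome. For now I will write only that primordia were delayed with this strain.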